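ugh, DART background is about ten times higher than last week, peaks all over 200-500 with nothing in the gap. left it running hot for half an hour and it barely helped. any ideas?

My best bet is sample residue on the ceramic transfer tube or MS inlet. Material condenses on surfaces the hot gas barely heats, so running the source hot often does little. Next likeliest is something new in the room air, then the gas supply.

Save a background spectrum and ask what has been run or changed since last week. Then work through these, comparing at the same settings after each.

1. Clean around the gap. With everything cool and voltages off, swap the ceramic tube for a clean spare if you have that interface, which is the quickest test. Otherwise, sonicate it for ten minutes each in 1:1 methanol/water and methanol, and dry it thoroughly. Clean the DART cap, holder, rail and accessible inlet surfaces too, and check that the interface pump is pulling. If you find particles, ask about solids run bare, since even whole dried leaves and tablets can shed. Running them inside a folded filter paper cone clamped on the gas axis helps prevent a repeat.
2. Check the room. Floor polish, paint, new plastics, hand cream and pump exhaust all show up. Remove suspects, ventilate and look again first thing in the morning. A background that varies with room activity points here.
3. Check the gas, and do this first if a cylinder, regulator or tubing was changed. Purge for 15 minutes, then try a known good supply through clean lines and replace any spent trap.

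The masses may let you skip ahead. In positive mode, ions from recent samples indicate residue. Peaks at m/z 297, 371 and 445 are siloxanes, often from toiletries or silicone, while 279 and 391 suggest phthalates from plastics. Spacings of 44 suggest PEG or detergent, and a forest spaced by 14 suggests oil or grease.

If nothing helps, confirm that the method and detector gain match last week's, then fit the electrospray source if you have one. The same peaks there, with clean solvent, point to the MS inlet, and it's time to clean the capillary or cone by the manual.

You can get back to work once your usual standard has roughly its old signal to noise.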